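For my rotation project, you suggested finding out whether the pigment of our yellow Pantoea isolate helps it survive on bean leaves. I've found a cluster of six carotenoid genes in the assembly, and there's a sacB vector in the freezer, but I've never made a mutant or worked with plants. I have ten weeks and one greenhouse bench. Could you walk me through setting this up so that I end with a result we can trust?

I'd delete crtB, the phytoene synthase gene, and compare the wild type, the white mutant and a complemented mutant on leaves.

In week one, check that your isolate is sensitive to the vector's antibiotic, select a spontaneous rifampicin-resistant parent that grows normally, and order primers. Sow bush beans weekly, since they take two to three weeks to be ready.

In weeks two to five, clone roughly 750 bp from each flank to make an in-frame deletion, ideally with a labmate's help. Conjugate it in, select integrants, then counterselect on salt-free LB with 10% sucrose. Confirm white colonies by PCR and sequencing, restore crtB on a plasmid, and compare growth curves. Meanwhile, practice recovering the parent from leaves.

In weeks six to nine, do three independent runs with six randomized pots per strain, plus buffer controls. Spray washed cells at 10^7 per mL and sample once the leaves dry and on days one, three and seven. Weigh the leaves, wash them in buffer and plate dilutions on rifampicin. Use week ten to compare changes in log CFU per gram, treating pots as replicates. A defect that repeats and disappears with complementation is one you can trust.

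Greenhouse glazing blocks much of the UV, so also test near-UV and peroxide survival in the lab. If cloning stalls by week four, screen transposon mutants for white colonies.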